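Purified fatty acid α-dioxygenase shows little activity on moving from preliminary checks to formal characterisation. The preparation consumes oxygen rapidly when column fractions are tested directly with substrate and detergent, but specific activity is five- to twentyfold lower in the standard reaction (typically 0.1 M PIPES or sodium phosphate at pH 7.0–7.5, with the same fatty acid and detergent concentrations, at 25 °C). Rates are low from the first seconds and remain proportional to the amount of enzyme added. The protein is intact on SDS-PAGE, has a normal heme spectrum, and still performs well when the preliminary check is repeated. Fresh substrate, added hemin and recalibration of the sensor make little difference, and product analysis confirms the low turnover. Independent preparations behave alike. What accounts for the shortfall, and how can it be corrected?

My best bet is buffer inhibition. Phosphate and PIPES can strongly suppress α-dioxygenases, which would explain why intact enzyme is slow only in the standard reaction.

Assay one preparation in 0.1 M Tris-HCl and your standard buffers at matched pH, alongside complete elution buffer and enzyme-free blanks. Sensitivity may vary between enzymes, so confirm by adding phosphate or PIPES to the Tris assay, matching pH and ionic strength. If Tris restores activity, characterise the enzyme there. Avoid HEPES, MOPS and universal mixtures until checked, since they can also inhibit.

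If only complete elution buffer works, match its pH and test its salt, glycerol and any imidazole (0, 20, 50, 100 and 250 mM) individually. Adjust the stock's pH first, since imidazole is alkaline. If activity returns, use the lowest concentration giving the full rate, and report it with your kinetics. Failing that, try a few micromolar peroxide, which helps generate the catalytic tyrosyl radical.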